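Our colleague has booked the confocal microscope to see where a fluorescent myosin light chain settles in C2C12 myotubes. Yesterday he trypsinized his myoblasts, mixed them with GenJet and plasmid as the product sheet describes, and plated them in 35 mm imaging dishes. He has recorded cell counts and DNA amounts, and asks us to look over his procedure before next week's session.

The step to change is transfection in suspension. It may serve for imaging myoblasts, but it tends to leave rounded cells and sparse, dim myotubes. Neither denser plating nor a better microscope will restore fusion.

He should seed fresh dishes with 300,000 cells each and transfect them in place at around 95% confluence. Each needs 2 µg plasmid and 8 µL GenJet, left in 200 µL serum-free DMEM for 15 minutes on the bench. He should swap the growth medium for an additional 200 µL serum-free DMEM, distribute the complexes dropwise, and check that liquid covers the cells. After 20 minutes at 37°C, he should top up with 2 mL warm growth medium. Three and a half hours later, he should wash with PBS and begin differentiation in medium containing 2% horse serum and 1 µM insulin, changing it every day.

Experience with this approach comes from one motor fragment, so he should follow fusion and light chain fluorescence daily to choose his imaging date. Waiting much beyond a week risks the layer peeling away.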